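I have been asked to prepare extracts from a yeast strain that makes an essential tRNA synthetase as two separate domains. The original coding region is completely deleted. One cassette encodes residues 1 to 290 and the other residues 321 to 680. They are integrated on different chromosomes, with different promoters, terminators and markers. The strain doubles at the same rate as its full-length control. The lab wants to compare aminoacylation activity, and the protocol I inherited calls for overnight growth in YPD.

My first question is whether these cells could turn back into a full-length strain while I grow them. That is a real concern when overlapping halves of an essential gene sit on separate plasmids. Recombination through the overlap can rebuild the gene, one plasmid becomes dispensable, and the repaired cells outgrow a sickly parent. With such a strain I would select for both markers from the first plate to the final flask, because survival only guarantees the protein's function.

The residue numbers settle it here. One piece ends at 290 and the next begins at 321, so they have no coding segment in common. The thirty intervening codons are gone from the cell altogether. The cassettes are also integrated, leaving no plasmid for dropout medium to maintain. Even a cell with normal growth would gain nothing, since the split strain already grows that fast. I will use YPD as written.

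1. I will streak both strains from frozen stocks and start three independent cultures of each from separate colonies.
2. I will grow them in the same batch of YPD at 30°C, diluting the overnight starters into fresh medium in the morning.
3. I will allow the doubling time × log2(target OD/starting OD) for growth. Going from OD600 0.1 to 0.8 requires three doublings, plus any lag.
4. I will harvest all cultures at matching densities in logarithmic phase, lyse them in the cold with protease inhibitors, and measure total protein.
5. I will measure initial aminoacylation rates at equal protein input, include a blank without added tRNA, and compare the strains using each culture as one replicate.

If activity differs, an ordinary immunoblot will help me tell whether the amount of enzyme explains it. I can read the result as a property of the two-domain strain.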